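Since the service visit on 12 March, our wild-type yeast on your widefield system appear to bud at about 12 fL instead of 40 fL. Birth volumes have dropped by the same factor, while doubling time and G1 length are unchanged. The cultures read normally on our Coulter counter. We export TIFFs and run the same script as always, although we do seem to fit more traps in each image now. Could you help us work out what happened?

The most likely explanation is that the microscope's 1.5× magnification changer was left at 1× after the service, while your script still uses the old pixel size. Lengths would then read 1.5 times too small and volumes 3.375 times too small, turning 40 fL into 11.9 fL. That also explains the extra traps in each image, and your normal Coulter readings and timings indicate that the cells are fine.

The quickest check is to measure the spacing between traps, in pixels, in one image from before 12 March and one from after. The old spacing should be 1.5 times the new one. If so, look at the magnification changer, if the stand has one, and then at the objective, because a 40× in place of a 60× gives the same factor. If both are as expected, we should check whether the camera adapter was swapped. A change in binning alone would not put more traps in view. Please don't rely on the TIFF metadata, since manual components often go unrecorded.

For future experiments, restore the original magnification and image a stage micrometer to confirm the pixel size. Take a micrometer image before changing anything, too, so that you have an exact calibration for the affected runs. You could also keep the wider field if the extra traps are useful and small buds are still detected reliably.

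Your data since the service should be recoverable. Rerun the script with the measured pixel size, which should be about 1.5 times the old value, and rescale any settings defined in pixels, such as minimum cell or bud area. Multiplying the existing volumes by 3.375 is fine for a first look. Before pooling across the service date, confirm that wild type again buds near 40 fL, and compare fluorescence intensities only against controls taken with the same optics.

It is also worth having the script check trap spacing on every run, so that any future change is flagged immediately.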